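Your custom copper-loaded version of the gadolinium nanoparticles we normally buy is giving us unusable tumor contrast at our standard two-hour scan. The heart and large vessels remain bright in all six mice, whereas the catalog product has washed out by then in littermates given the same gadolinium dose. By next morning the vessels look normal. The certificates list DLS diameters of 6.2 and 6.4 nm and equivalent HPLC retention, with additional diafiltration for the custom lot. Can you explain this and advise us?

The likeliest explanation is that the custom particles circulate longer and need a later scan. Similar DLS and HPLC results don't establish equivalent behavior in blood. Around 6 nm, renal filtration falls steeply with size, and DLS, which overweights larger particles, can miss a 1 to 2 nm shift. The cause needs confirming, but consider these in order:

1. The extra diafiltration may have removed the smallest particles, along with rapidly cleared fragments and chelates. At equal gadolinium dose, you would then inject more as larger, slowly filtered particles. Matching the purification should address this.

2. Copper loading may have changed the surface charge, promoting protein binding or clustering in plasma. This would call for lower loading or a surface adjustment.

3. The custom lot may have higher relaxivity, making blood brighter at the same concentration. A lower dose could then be enough.

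To separate these, size both lots by Taylor dispersion analysis with ICP-MS detection, which avoids the DLS bias, fitting particles and fragments separately. Larger particles or fewer fragments support the first cause. Run size exclusion chromatography with gadolinium detection, in buffer and after an hour in mouse serum at 37 °C. A shift only in serum supports the second. Compare existing HPLC peak areas too, and measure zeta potential and r1 in serum at your field strength. Catalog material given the same extra diafiltration separates processing from copper.

Even if sizes match, run a new time course. Scan at least three mice per lot before injection and at about 0.5, 2, 4, 6 and 24 hours, ideally with T1 mapping and blood gadolinium by ICP. Choose a time when blood has cleared while tumor levels remain high, adding points if clearance falls between scans. That may be the next day, so look first at your existing morning scans for tumor retention. Check creatinine or urea and unbound copper as well, since kidney injury would also delay washout. Longer circulation can raise liver uptake, and if it has, check liver enzymes and histology.

If two hours is essential, use the catalog product until a reworked lot matches its washout.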